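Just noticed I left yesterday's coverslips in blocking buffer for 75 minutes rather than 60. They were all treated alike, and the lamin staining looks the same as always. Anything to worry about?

No, there's nothing to worry about. Blocking time is forgiving, and 75 minutes is well within the normal range. Your coverslips were all treated alike and the lamin staining looks as usual, so the comparisons stand. Note the actual time in your lab book, and go ahead with imaging and analysis.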